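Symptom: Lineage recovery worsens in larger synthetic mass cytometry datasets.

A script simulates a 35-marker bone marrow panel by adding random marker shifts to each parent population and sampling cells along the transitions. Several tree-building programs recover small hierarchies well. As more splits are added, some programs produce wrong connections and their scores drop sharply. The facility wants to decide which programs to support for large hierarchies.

Likely cause: Random shifts do not guarantee that a new population moves away from existing ones. Larger hierarchies offer more chances for unrelated transitions to pass close together. Programs differ in how readily they bridge these gaps, so the scores mix sensitivity to overlap with ability to handle branching.

Check: On transformed marker intensities, link each cell to its nearest neighbours. Calculate the percentage of links whose ends lie on branches with no junction in common. Recalculate in every reduced space the programs use. This is an informal indicator, so confirm it on plots coloured by true branch. High values throughout point to the script, while a high value in one embedding points to that reduction.

Remedy: Plot the percentage against split count, and compare programs only at sizes where it remains small. Present overlapping datasets separately. Repeat with a generator built on different rules, keeping cells per branch fixed and checking its output too. Favour programs that succeed with both.

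If branches prove well separated, this artefact does not explain the drop, so investigate the programs.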